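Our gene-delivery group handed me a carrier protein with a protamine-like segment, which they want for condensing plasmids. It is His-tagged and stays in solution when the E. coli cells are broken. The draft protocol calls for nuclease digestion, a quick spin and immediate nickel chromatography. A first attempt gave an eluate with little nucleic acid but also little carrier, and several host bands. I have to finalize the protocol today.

Clearing out DNA does not guarantee binding. With so much positive charge, this protein may be passing through the resin with its tag buried. I am writing in a sarkosyl step: add it to 0.2% ahead of the spin, stir gently for 15–18 hours at room temperature, and include 0.2% during elution. That often improves capture while preserving the fold. The anionic detergent must be dialyzed away before plasmid work. Because the evidence is narrow, I will split the first batch and compare column losses and DNA binding with and without treatment.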